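Summing the bends along a crawling worm is meant to reveal whether neural activity accompanies a change in posture. But bending comprises undulation and turning, and one tends to grow as the other fades. Any total can stay level like this while its ingredients change sharply.

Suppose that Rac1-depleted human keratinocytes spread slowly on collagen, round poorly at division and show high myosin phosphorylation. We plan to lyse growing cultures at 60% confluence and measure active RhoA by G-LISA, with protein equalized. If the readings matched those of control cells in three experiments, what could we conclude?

This reading is also a total, and a change in one contributor is muted by the rest. The lysate corresponds to overall bending, and the cell cycle phases to the separate movements, although here dilution alone would suffice. A doubling in 15% of cells reads as 1.15-fold, so matching results would not clear RhoA.

In kidney collecting duct cells, Rac1 loss raises RhoA activity in G2 while asynchronous cultures look normal. Keratinocytes may do likewise. Postures can be separated after recording, but cells must be separated before lysis. Alongside asynchronous cultures, prepare G1/S cells by a double 2 mM thymidine block and G2 cells with about 9 µM RO-3306 for 16–20 hours, piloting both blocks. Lyse as the block ends, and compare depleted with control cells within each condition.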